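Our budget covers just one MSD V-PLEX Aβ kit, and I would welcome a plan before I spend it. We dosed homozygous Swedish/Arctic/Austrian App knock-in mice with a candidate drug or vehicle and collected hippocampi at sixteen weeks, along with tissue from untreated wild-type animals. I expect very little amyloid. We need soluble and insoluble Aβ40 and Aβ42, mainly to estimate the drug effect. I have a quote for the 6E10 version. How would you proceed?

Ask for the 4G8 version instead. The epitope map favors 6E10, because Arctic alters the stretch that 4G8 recognizes, but a kit's sensitivity also reflects background, accessibility and the peptide forms present. In young homozygous brain like yours, 4G8 appears to be more sensitive, and it will detect Aβ in your wild-type controls. Support for that ranking is slim, so if you can borrow 6E10 reagents, titrate one pool with both and see which remains quantifiable longer.

Homogenize in Tris-buffered saline, centrifuge for one hour at 100,000 g, and give the pellet three hours in 5 M guanidine. Pilot the soluble fraction neat and the guanidine fraction at 1:20, with 250 mM guanidine in the latter's standards. Check dilution linearity and spike recovery for each peptide before committing individual samples.

Express the drug effect as a fold change over vehicle, where any constant under-reading of Arctic peptide should cancel, and give Aβ42/Aβ40 beside the concentrations. Comparing amounts with wild types requires matching synthetic standards, since weaker binding could pass for lower production.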